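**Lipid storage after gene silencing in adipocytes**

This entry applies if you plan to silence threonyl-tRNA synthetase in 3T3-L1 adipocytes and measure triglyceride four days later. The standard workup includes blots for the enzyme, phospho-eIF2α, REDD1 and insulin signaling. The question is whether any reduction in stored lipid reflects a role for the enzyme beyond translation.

1. **Measure synthesis on day four, whatever the blots show.** Sustained glutaminyl-tRNA synthetase knockdown costs U2OS cells about 70% of their synthesis with phospho-eIF2α and REDD1 looking normal, and adipocytes might behave similarly. My own suspicion is that uncharged tRNA stays too scarce to activate GCN2.

2. **Label for two hours with [³⁵S]methionine/cysteine.** Keep nutrients and serum replete, since starvation itself slows translation. Include non-targeting siRNA, plus background wells given 100 µM cycloheximide 30 minutes beforehand.

3. **Count acid-precipitable label.** Normalize to protein, subtract background and compare with the non-targeting wells, so that sparse cultures are not mistaken for slow ones.

4. **If synthesis falls, imitate the fall.** This tests whether slower translation is enough to reduce triglyceride. You can titrate cycloheximide to similar inhibition over all four days, renewing drug and medium daily, then confirm with lactimidomycin.

5. **Report signaling proteins as both phosphorylated and total.** Prolonged inhibition can shift the total.

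Omit the inhibitor series only if the adipocytes synthesize protein normally. Otherwise, run it before interpreting the lipid loss.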